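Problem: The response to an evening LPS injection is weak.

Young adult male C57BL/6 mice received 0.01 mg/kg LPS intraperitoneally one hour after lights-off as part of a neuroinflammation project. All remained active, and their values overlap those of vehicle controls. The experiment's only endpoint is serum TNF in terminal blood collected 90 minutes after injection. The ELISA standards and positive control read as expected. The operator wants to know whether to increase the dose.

Increasing a single dose becomes troublesome when the goal is fluorescein leak across the blood-brain barrier. That leak accompanies persistent brain inflammation, and one injection large enough to cause it may also kill mice. Two evening doses of 2 mg/kg, a day apart, can help there, although laboratories report mixed results and a local pilot is needed.

This experiment measures only serum TNF at 90 minutes. That response follows a single injection at doses far below the lethal range, so an ordinary dose increase is appropriate.

1. Check the dilution arithmetic and thaw a fresh aliquot from the same LPS lot.
2. Give small groups vehicle or one dose from an approved series, such as 0.03, 0.1 and 0.3 mg/kg.
3. Keep the injection time and sampling interval fixed, because TNF rises and falls quickly. Monitor the animals throughout.
4. Choose the lowest dose that clearly separates from vehicle.

Keep to one injection per mouse. Exposure on the previous day can induce endotoxin tolerance and shrink the TNF peak you want to measure.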